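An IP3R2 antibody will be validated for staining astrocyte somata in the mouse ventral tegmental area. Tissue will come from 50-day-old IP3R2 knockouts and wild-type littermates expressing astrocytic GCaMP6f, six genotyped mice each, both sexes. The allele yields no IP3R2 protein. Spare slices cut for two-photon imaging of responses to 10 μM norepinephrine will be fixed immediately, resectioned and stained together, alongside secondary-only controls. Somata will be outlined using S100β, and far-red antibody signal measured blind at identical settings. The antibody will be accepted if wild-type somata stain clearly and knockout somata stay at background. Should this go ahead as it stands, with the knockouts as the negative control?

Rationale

The value of a knockout control depends on whether the antigen is truly absent. A truncated product retaining the epitope could make a specific antibody look nonspecific, but this allele yields no IP3R2 protein and every animal is genotyped. Knockout astrocytes can retain some calcium activity, particularly in their processes, and might show residual responses to norepinephrine, although results with this agonist differ between labs. That would matter for a control meant to abolish calcium signalling. It has no bearing on whether the protein is available for staining.

A second consideration is whether somata can be selected equally in both genotypes. Outlines based on GCaMP6f responses would favor active cells, but S100β identifies them independently of both activity and the test antibody. S100β also labels some oligodendrocyte lineage cells, which could dilute the wild-type signal slightly, yet their inclusion could not create a false difference between genotypes. GCaMP6f emission lies well away from the far-red channel, and autofluorescent pigment is sparse in the midbrain of 50-day-old mice. The secondary-only sections will capture what background remains.

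The use of acute slices could affect tissue quality, because cutting injures the surfaces and immersion fixation proceeds inward. These are spare slices fixed immediately, however, so they avoid prolonged incubation, agonist exposure and laser illumination. Fixative crosses tissue of this thickness readily, and resectioning gives the antibody access to the interior. Littermate tissue stained together shares any remaining handling effects.

Cross-reaction with IP3R1 or IP3R3 is the most plausible way for the antibody itself to mislead. Those proteins are still encoded in the knockout, so appreciable binding to them in somata would leave signal above background and correctly fail the acceptance rule. Six animals per genotype, measured blind at identical settings, are ample for the clear contrast required.

The validation should proceed unchanged, with the knockouts as the negative control. Confidence is high that a pass would demonstrate specific staining of astrocyte somata in the ventral tegmental area under these fixation conditions.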